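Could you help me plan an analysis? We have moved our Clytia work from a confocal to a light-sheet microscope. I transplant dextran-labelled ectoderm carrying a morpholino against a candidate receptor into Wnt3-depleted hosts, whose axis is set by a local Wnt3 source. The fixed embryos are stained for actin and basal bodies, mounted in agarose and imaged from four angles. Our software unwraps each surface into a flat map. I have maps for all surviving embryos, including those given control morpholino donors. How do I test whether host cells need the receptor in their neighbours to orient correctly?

Go back to the fused volumes first, because unwrapping removes the height information you need. A graft that has not fully integrated can act as an aboral pole without any candidate knockdown, and host cells relay that orientation over long distances. Pooling all survivors could credit your receptor with an effect of surgery.

1. Hide the basal body channel and treatment labels. Check that mounting has not compressed the embryos, then inspect actin in side views through each graft.
2. Flag any graft that protrudes, forms a radial rosette, or has a smooth border ringed by elongated host and donor cells. Judge height and elongation against ungrafted epithelium.
3. Infer receptor function only from flush, unflagged grafts. Analyse the others separately and report their frequency per treatment, since the morpholino might impair integration. Screen the matched controls identically. A few clean ones cannot exclude an intermittent problem.
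4. Measure each graft's distance from the Wnt3 source. A nearby source can mask even a core polarity knockdown, so negative results there are uninformative.
5. Reveal the basal bodies. In each cell's local surface plane, with x pointing orally, calculate atan2(Δy, Δx) from apical centroid to basal body. Count offsets below 1 µm separately as unpolarised.
6. Compare circular means and spreads inside the graft and on its oral, lateral and aboral sides, with embryos as replicates.

Around a false pole, expect basal bodies to point away from the graft on every side, with polarity continuing smoothly across the border. Strabismus or Flamingo knockdown instead spares oral and lateral neighbours, while polarity detours around the patch. Both reverse aboral neighbours, so read flanks, border and shape together.

These patterns rest on few embryos, and your receptor may differ. A pole around flush grafts, absent from controls, could be real. Check by injecting morpholino and tracer into one blastomere at about the 16-cell stage. The effect should persist in flat tissue.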